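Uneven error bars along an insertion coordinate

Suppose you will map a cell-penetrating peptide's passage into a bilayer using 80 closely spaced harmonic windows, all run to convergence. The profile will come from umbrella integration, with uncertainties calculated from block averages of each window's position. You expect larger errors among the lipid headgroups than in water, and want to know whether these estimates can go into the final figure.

They can. Errors should vary between windows, since some regions fluctuate more slowly than others.

There is a related situation in which simulation-derived noise does harm. When a Gaussian process learns its kernel from peptide–membrane windows with that noise held fixed, the length scale collapses and the profile deteriorates. The remedy there is to infer histogram and force noise with the kernel. Your curve comes directly from umbrella integration over many converged windows, however, so no length scale is being learned and none can collapse.

Follow the standard procedure. Drop the equilibration period, then lengthen the blocks until the standard error of each window's mean position levels off. For spring constant κ and restraint center x₀, the free energy gradient near the mean position x̄ is approximately −κ(x̄ − x₀), and its standard error is κ times that of x̄. Carry the errors through to the profile by resampling blocks and repeating the integration, always using the same bulk-water reference. Put the resulting band in the figure.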